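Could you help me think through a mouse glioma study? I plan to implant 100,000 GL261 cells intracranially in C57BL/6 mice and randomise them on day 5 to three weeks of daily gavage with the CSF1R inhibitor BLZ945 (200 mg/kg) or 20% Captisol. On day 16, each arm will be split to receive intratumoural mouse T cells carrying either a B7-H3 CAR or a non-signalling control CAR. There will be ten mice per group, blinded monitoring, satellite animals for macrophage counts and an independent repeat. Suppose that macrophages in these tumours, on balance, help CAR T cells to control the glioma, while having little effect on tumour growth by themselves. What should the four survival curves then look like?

If macrophages do little to tumour growth by themselves, removing them should barely affect mice given the control CAR. In mice given the B7-H3 CAR, it takes away help that the T cells were using, so the drug should shorten survival there.

Could BLZ945 produce the same pattern by inhibiting the CAR T cells directly? They would have to depend on CSF1R, or on another kinase that the drug hits. T cells express little or no CSF1R, and BLZ945 is highly selective, so this is unlikely to shape the curves. Provided your satellite animals confirm depletion, macrophage loss is the sensible explanation.

All four curves should therefore run together until after day 16. The two control CAR curves should fall first and nearly overlap, at roughly three to four weeks. B7-H3 CAR plus Captisol should give the longest survival, perhaps with some long-term survivors. B7-H3 CAR plus BLZ945 should fall in between, lying closer to the controls the more the CAR T cells rely on macrophages.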